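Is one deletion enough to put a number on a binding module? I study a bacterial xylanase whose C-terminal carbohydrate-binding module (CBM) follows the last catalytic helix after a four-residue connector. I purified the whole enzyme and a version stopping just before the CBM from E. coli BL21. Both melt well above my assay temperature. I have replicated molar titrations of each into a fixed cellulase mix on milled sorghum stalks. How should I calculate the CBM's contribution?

Curves like yours arise from two proteins that differ in what was removed and in what is left exposed at the cut. The second difference can matter when a long glycosylated linker stays behind, as with many fungal enzymes. That tail may hamper the truncated protein on biomass and exaggerate the CBM's value. Results differ among labs, so anyone with such a tail should check by also making the catalytic domain alone.

Your connector is only four residues long, and BL21 will not glycosylate it. Your deletion already ends where a bare domain should, a little past the final helix, and you have shown that it is stable. A further truncation would add nothing useful and might damage the fold.

Go ahead with your two proteins. Choose a glucose yield that both reach at the same time point, interpolate the molar dose each requires, and divide the deletion's dose by the whole enzyme's. Repeat at several yields, avoiding the plateau, and estimate uncertainty from your replicates. Report that ratio as the CBM's benefit on sorghum at your solids loading.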